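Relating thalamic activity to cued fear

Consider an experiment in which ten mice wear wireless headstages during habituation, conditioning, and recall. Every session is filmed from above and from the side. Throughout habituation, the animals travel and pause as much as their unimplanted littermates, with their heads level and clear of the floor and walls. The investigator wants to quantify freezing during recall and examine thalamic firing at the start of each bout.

Score these videos in the ordinary way, with a motion threshold calibrated against a human observer. Recording hardware undermines that procedure when it burdens mice enough that they prop it on the chamber, because rest and freezing then share a posture. Here the animals carry their heads unsupported and move like their littermates, so neither a hardware change nor an additional behavioral group is called for.

Have an observer, blind to the neural data, mark periods with no movement except breathing in clips drawn from several animals. Select the motion cutoff that best reproduces those marks, and confirm its performance on footage withheld from calibration. Fix a minimum bout length, commonly one or two seconds, and use the same settings throughout.

For each mouse, divide the time frozen during tones by total tone time. Compare this fraction with the pre-tone baseline, which should be low. Finally, synchronize the video and recording clocks, align spikes to bout onsets, and average within each mouse before summarizing the group. The resulting bouts can be reported as freezing.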